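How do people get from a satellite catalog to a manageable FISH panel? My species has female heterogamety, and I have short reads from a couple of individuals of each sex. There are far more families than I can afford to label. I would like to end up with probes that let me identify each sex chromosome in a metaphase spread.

Make two shortlists, and let sex bias decide only one.

For the first, divide female by male abundance after correcting for library size. Use up to half your probes on families scoring at least 2, under 0.75, or lacking male reads. Try abundant ones first in each direction, but keep scarce, strongly female-biased ones, which can prove W-exclusive.

For the second, ignore the ratio. Take families on relatives' sex chromosomes, then those sharing a RepeatExplorer supercluster with rDNA, then clear tandem repeats of both top and middling abundance (around 0.1–0.25% of the genome).

Protect that second list when money gets tight. Read counts sum over the genome, so plentiful autosomal copies can bury a striking W band. They also cannot show that a repeat sits on Z's long arm but W's short arm. Meanwhile, your best ratio might reflect a variable autosomal array, however many reads support it.

Hybridize several individuals per sex, ideally including those sequenced, and look for consistent differences in location as well as brightness. These proportions are rough guides from few species, and barely differentiated pairs may lack any diagnostic satellite.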